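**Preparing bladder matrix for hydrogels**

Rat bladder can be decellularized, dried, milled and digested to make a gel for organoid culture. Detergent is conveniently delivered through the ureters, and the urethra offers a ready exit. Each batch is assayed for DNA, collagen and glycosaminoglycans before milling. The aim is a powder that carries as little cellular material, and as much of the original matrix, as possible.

Batch quality depends heavily on drainage. Remove the apex before perfusion, so that detergent crosses the lumen and escapes without backpressure. Any swelling means that the outlet needs clearing or widening.

A bladder left to empty through its urethra distends, which worsens cleaning. It retains two to three times as much DNA, while its wall thins and loses half or more of its collagen and glycosaminoglycans. An opened bladder keeps both near native levels. The evidence is limited to one flow rate and does not cover gelation, so test that separately.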